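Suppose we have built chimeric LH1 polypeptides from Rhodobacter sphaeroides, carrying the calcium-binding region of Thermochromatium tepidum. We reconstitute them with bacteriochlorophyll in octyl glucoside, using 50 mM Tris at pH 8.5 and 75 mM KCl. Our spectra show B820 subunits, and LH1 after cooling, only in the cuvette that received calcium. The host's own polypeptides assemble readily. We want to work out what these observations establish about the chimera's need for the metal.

Test the chimera again without KCl, at an ionic strength near 0.02 M. The reason follows from how a band becomes visible.

Let Y be the calcium-free yield, f the factor by which calcium raises it, and D the detection limit. Whenever Y < D < fY, calcium appears essential even though Y may exceed zero. Salt can lower Y into that range, and about 0.06 M can suffice for a marginal chimera. Wild type stays far above D, so it cannot reveal the problem. To measure f, we must raise Y.

1. Calculate I = ½Σcz² from each ion's molarity c and charge z, including any chelator. Here, Tris supplies about 0.015 M and KCl 0.075 M, totaling 0.09 M. Switching to 50 mM phosphate at pH 7.5 would raise that to 0.12 M and precipitate calcium.
2. Remove the avoidable term. Weigh out 435 mg Tris base and 221 mg Tris hydrochloride for each 100 mL, and skip back-titration because it introduces ions.
3. Mix matched α and β chains with pigment, since a wild-type partner may fail. Take octyl glucoside from 0.9% to 0.75% and then about 0.64%, scanning for the best B820 formation.
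4. Divide the mixture. Leave one part alone and bring another to 5 mM CaCl₂. That adds ½(0.005 × 4 + 0.010 × 1) = 0.015 M, so give a third part 15 mM NaCl. Hold all at 4 °C to form LH1.
5. Estimate yields from B820 and LH1 relative to free pigment. Judge wavelength separately, because yield can rise without a peak shift.
6. Repeat at increasing salt concentrations. The mechanism is unknown and the supporting evidence is slim, so this chimera's tolerance may differ.

If Y becomes measurable and f exceeds one, report f-fold enhancement at the stated ionic strength. If Y stays hidden, we can say only that no calcium-free assembly was detected in those conditions.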